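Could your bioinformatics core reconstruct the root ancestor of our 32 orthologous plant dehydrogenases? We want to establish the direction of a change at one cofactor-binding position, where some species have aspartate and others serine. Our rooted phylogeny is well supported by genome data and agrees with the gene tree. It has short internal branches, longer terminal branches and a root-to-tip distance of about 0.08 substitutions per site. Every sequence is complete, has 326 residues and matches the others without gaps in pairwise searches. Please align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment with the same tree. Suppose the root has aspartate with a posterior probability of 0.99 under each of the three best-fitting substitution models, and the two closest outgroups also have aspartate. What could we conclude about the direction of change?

A posterior of 0.99 is conditional on the alignment, the tree and the model, so its worth depends on how secure those are. Alignment can cause real trouble in ancestral reconstruction. PAGAN tends to place uncertain insertions in separate columns, and poor handling of those gaps can give an ancestor residues it never had. Your sequences, though, are all complete, 326 residues long and alignable without gaps. The cofactor position should occupy one unambiguous column containing all 32 species, with nothing to trim. For the same reason, using one tree for both steps has no real opportunity to bias the alignment.

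A misplaced root or a gene history that differed from the species history could reverse the apparent direction. Here the rooted phylogeny has genome support, the gene tree agrees, and both close outgroups carry aspartate, which adds evidence from outside the reconstructed group.

Could repeated substitutions have erased an earlier state? At 0.08 substitutions per site from root to tip, most positions have not changed at all along a given lineage. A site under selection can change faster, but a serine root would require additional changes to explain both the outgroups and the distribution that produced your posterior. The short internal branches also help, because they leave several lineages as nearly independent witnesses to the root. Agreement among three models shows that the choice among them is unimportant, although they share assumptions and I would not take 0.99 as an exact probability.

Aspartate and serine codons differ by at least two nucleotides, so there may have been an intermediate, such as asparagine or glycine, that none of your species retains. That would lengthen the path without altering its starting point.

With those results, you could conclude with high confidence that aspartate is ancestral in this group and serine is derived. The root alone does not tell you how often serine arose, whether any lineage reverted, or how cofactor preference changed. For the direction you want to establish, we would run the analysis as specified.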